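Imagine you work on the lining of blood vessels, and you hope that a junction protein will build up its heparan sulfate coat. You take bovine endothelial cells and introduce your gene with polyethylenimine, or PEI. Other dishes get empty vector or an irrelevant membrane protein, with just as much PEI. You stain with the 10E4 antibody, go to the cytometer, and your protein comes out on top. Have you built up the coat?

You can't tell yet. Think of three leaking buckets. The fullest may just have the slowest leak. PEI opens a leak by making cells swallow their heparan sulfate proteoglycans, and your protein might partly plug it. Giving everyone equal PEI won't expose that.

So keep some cells untreated, and deliver your three plasmids with Lipofectamine as well as PEI. Harvest together, without trypsin. Does empty vector with lipid look like untreated cells? It must, or you need another route, such as electroporation. Check for similar surface expression too, with a probe that ignores heparan sulfate.

Now subtract background from your medians and divide test by empty vector. The log of the PEI ratio minus the log of the lipid ratio measures reagent dependence. Repeat the transfections independently for a confidence interval.

If both reagents take you above controls and untreated cells, that supports a real gain. If you only climb back toward untreated with PEI, suspect protection. We have little evidence on how common that is, so test your own cells.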